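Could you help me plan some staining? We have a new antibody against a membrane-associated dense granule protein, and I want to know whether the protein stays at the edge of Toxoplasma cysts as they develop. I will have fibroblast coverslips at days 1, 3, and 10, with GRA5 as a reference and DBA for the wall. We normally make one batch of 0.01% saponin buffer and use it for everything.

Base your localization on a single 10-minute exposure to 0.01% saponin, with no detergent in any later solution. Your usual buffer can remove GRA5 from older cysts while largely sparing young ones, which looks like inward migration. Your protein may behave that way or may resist, as GRA7 does, so try days 1 and 10 first.

Fix three coverslips per age for 10 minutes in 4% paraformaldehyde, then quench in 0.1 M glycine. Pulse one. Because that leaves your day-1 and day-3 walls invisible with DBA, block the others for 30 minutes at room temperature in either 0.01% saponin or 0.2% Triton X-100, and retain each detergent throughout staining. Saponin will show the day-3 wall. Triton will show the day-1 wall, at some cost to GRA5.

Choose cysts under transmitted light, verify them with a bradyzoite marker, and calculate the fraction with edge staining in each condition. An edge that is present after the pulse but absent with prolonged detergent suggests extraction. Don't read a dark pulsed interior as empty, since antibodies may not have reached it.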